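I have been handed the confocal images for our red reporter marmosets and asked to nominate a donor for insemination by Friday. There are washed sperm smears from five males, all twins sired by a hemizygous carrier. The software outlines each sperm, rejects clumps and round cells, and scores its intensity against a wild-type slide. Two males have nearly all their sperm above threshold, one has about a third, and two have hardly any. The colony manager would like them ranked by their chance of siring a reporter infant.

What do these pictures actually measure? They show fluorescence, whereas an infant inherits DNA. Each male shared fetal circulation with his twin, and a non-carrier with a transgenic twin can have glowing sperm without detectable transgene in them. Seeing the signal on a properly outlined sperm does not tell me which cell made the protein. Transfer from the twin's immune cells is only a guess, and nobody knows how common the effect is, so I must test all five.

I will request sperm PCR with known positive and negative samples. I also need skin fibroblasts that have been cultured, frozen, thawed and regrown for at least five days to deplete blood cells, then tested for the transgene and a host gene. A treated culture from a female with a male twin should lack SRY if depletion worked.

My nominee must be positive in both materials, and ambiguous results mean repeating with purified sperm. One inherited insertion then predicts 50% transmission, regardless of brightness. Friday's report will therefore contain a testing schedule, and the nomination will wait.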